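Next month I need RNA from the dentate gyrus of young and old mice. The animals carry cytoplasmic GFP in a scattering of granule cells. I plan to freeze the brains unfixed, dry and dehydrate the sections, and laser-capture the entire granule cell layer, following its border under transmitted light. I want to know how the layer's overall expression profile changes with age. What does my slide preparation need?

The first thing to settle is what tells me where to cut. Here it is the edge of the granule cell layer, a densely packed band that I will find under transmitted light. Every cell inside that border goes into the tube, whether or not it is green.

I do recall that soluble GFP becomes undetectable when fresh-frozen mouse brain sections are air-dried and put through ethanol and xylene. That would matter if fluorescence picked my targets. For selection by dendritic shape, I would use eNpHR3.0-YFP or ChR2-YFP. For green somata alone, I would first pilot the full procedure of fresh embedding and keeping sections frozen until rapid dehydration. But my sample will be the same even if every trace of GFP disappears, so standard processing is right. A new reporter would add work, along with a functional channel or pump, and would do nothing to help me find the layer.

My steps will be these.

1. I will embed and freeze the brains promptly, treating both ages alike and using RNase-free tools and solutions.
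2. I will cut 10–12 µm sections onto glass at matching levels of the hippocampus, so that position does not get confused with age.
3. Immediately before capture, I will air-dry each slide for five minutes.
4. I will take it through 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute, and let the xylene evaporate in the hood.
5. I will trace the layer, applying the same boundary rule against the hilus and molecular layer in every mouse.
6. I will transfer the captured tissue into lysis buffer promptly and check RNA quality before making libraries.

I have no reason to run a fluorescence pilot. I will use the mice I have, put both ages into each session, and go ahead with the ordinary protocol.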